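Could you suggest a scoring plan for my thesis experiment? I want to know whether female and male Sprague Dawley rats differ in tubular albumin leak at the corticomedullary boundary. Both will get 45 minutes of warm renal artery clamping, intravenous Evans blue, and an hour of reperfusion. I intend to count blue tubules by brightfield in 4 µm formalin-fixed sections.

Both sexes would appear almost free of leak by that count. The kidneys turn dark blue, but the escaped dye is not visible in thin fixed sections under brightfield.

Use albumin immunoperoxidase staining, a practical choice even though an advantage on matched sections hasn't been demonstrated. Quench tissue peroxidase, and include injured sections with primary omitted and with chromogen alone. Begin with the percentage of boundary tubules showing brown lumens or diffuse cytoplasmic staining, disregarding vessels and small absorption droplets. Save the dye for gross photographs and blood entry, and compare the sexes by albumin score.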